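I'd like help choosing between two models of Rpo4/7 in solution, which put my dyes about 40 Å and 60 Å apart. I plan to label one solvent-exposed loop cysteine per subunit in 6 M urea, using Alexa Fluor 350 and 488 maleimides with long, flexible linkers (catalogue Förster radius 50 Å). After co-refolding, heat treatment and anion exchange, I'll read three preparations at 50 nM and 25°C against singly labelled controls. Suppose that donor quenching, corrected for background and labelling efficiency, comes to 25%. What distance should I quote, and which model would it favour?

The Förster relation gives R = R₀(1/E − 1)^(1/6), so 25% transfer with a 50 Å radius corresponds to 60 Å. A 40 Å separation would give about 79%. The question is whether anything in your preparation could make 79% look like 25%.

The catalogue radius may not hold on your protein, since it depends on the donor's quantum yield and the dyes' orientations. However, it would have to fall to about 33 Å to rescue the shorter model, which means a roughly elevenfold drop in the product of quantum yield and orientation factor. Even halving the quantum yield only lowers the radius to about 45 Å and the distance to 53 Å. Long linkers on exposed loops should allow enough rotation to make a severely unfavourable orientation unlikely.

Donors without a partner would also dilute the quenching, and a labelling correction would not account for free subunit or dissociation at 50 nM. But about two thirds of the donors would need to be unpaired. Rpo4/7 is a stable heterodimer with an extensive interface, heat treatment removes much of the misfolded material, and anion exchange should separate leftover subunit. A loss that large is implausible at 25°C.

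Finally, flexible linkers give a spread of separations, with the closer ones contributing disproportionately to transfer. This can move the apparent distance by several ångströms from the mean, but it cannot reasonably bridge a 20 Å gap.

I would quote about 60 Å, with a rough uncertainty of 6 to 8 Å that comes mainly from the assumed Förster radius and dye averaging. Describe it as an apparent dye-to-dye distance, assuming R₀ = 50 Å and κ² = 2/3. The result clearly favours the 60 Å model.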